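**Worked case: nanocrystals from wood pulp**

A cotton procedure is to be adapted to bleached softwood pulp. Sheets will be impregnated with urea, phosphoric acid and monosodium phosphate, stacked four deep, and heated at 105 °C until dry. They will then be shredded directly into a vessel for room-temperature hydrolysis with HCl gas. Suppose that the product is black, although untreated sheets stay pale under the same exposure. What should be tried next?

The pulp's own lignin and hemicellulose are the obvious suspects, but the untreated sheets contain these too and keep their color. More telling is the direct transfer between two chemical treatments, with evaporation as the only sign that the first is over. Evaporation can finish long before decomposition, leaving a dry solid loaded with reactive material.

In these sheets, the slowly disappearing ingredient is urea. A worker who bought purer pulp would probably meet the same failure, and might wrongly reject wood altogether.

Unwashed cotton that is incompletely cured blackens immediately and permanently in HCl gas, even when it looks white, apparently because of urea or its decomposition products. The same should be suspected of pulp, and the test is to vary only the cure.

Prepare fresh stacks, record their dry solids, and heat them at 105 °C with ventilation. Remove one as soon as it is dry. Weigh the others periodically until the linear loss and its slower tail have both ended. Cotton needs two to three days, but stacked sheets may differ, so their own curve must set the time. Expose a small portion from each cure. If undercuring is the explanation, only the early sample should blacken, and the mass plateau becomes the endpoint for later batches.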